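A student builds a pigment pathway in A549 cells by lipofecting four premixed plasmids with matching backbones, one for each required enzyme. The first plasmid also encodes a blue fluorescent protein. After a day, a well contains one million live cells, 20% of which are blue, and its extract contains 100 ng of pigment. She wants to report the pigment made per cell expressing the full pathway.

**1. Why would dividing by 200,000 blue cells understate output per complete cell?**

That count includes cells missing an enzyme. Even with thousands of plasmid copies delivered per cell, perhaps only a third of expressing cells detectably express all four plasmids. Extra DNA is unlikely to help.

**2. What can she estimate now?**

Complete fraction = marker-positive fraction × c / [c + q(1−c)].

Here c is the complete share of all expressing cells, and q is the share of partial cells showing blue. If n plasmids behave alike, q lies between 1/n and (n−1)/n. Assuming c = 1/3 gives about 8-13% complete cells, or 0.75-1.25 pg each, against the hasty 0.5 pg. This is a derived estimate, and evidence for that c is limited.

**3. How can she measure it?**

She should give each plasmid a bright, distinct reporter, avoiding any pigment fluorescence. She then compensates with single-plasmid transfections, sets each threshold on cells given all plasmids except that one, and divides that well's pigment by its count of live cells above all four thresholds.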